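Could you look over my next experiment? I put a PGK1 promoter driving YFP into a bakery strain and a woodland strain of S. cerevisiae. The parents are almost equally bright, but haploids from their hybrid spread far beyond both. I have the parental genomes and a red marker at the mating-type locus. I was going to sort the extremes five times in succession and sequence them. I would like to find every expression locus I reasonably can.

Your parents match while their offspring spread widely, which suggests that each carries both increasing and decreasing alleles. Wherever opposing alleles are neighbors, one meiosis will usually leave them together, hiding both. Five sorts would mostly strengthen the blocks that already have a net effect. Spend the time on recombination, which should give you more loci and tighter intervals.

1. Sporulate the hybrid, isolate spores, and let them mate randomly in bulk. Sporulate those diploids, then repeat the isolation, mating, and sporulation to reach three meioses. This step matters most. Keep numbers high and avoid selecting on YFP, which could remove alleles along with their neighbors.
2. Use your red marker to collect more than a million haploids of one mating type.
3. Correct YFP for cell size, and take about 100,000 cells each from the top and bottom 5%.
4. If time permits, grow each pool for about 20 hours and sort it in the same direction again, twice. This helps with small effects, but never trade a meiosis for it.
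5. Sequence both pools, plus controls sampled before and after a sort that disregards fluorescence.
6. For each variant's allele-by-pool table, calculate G = 2Σ O ln(O/E), where O and E are observed and expected counts. Sign it by the high-minus-low frequency difference so that opposing neighbors stay separate. Apply tricube smoothing over about 40 kb, and call peaks and troughs.
7. Try absolute thresholds of 5 and 10. Choose by the estimated false discovery rate, which is control peaks divided by experimental peaks.
8. Run an independent replicate and compare its overlap with that of permuted peak positions, since chance overlap can be substantial.

Three meioses is not a proven optimum, and other groups' results are mixed. Freeze some of your current haploids and map them identically to check whether your cross benefits.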